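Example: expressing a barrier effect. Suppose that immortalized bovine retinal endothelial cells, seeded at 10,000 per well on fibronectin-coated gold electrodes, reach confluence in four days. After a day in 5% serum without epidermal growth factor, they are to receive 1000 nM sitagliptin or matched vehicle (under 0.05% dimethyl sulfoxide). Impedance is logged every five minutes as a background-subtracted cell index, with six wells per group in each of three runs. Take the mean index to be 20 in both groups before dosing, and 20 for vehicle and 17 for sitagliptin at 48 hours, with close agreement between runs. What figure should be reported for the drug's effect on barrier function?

Let's start with what the method needs. Impedance reports on a barrier when adherent cells form a continuous sheet, forcing much of the current beneath and between them. Here we have junction-forming endothelial cells, grown to confluence on fibronectin, with a high index that holds steady in vehicle. That is the kind of material the method was built for.

We should still ask whether the drug could break that assumption by killing or detaching cells, since bare electrode also lowers the index. To explain the whole fall, it would have to uncover a small but real part of the surface and keep it uncovered, despite neighbouring cells spreading into the gaps. Sitagliptin at 1 μM is around therapeutic plasma levels and far below ordinarily cytotoxic concentrations. The cells also have serum, and the solvent is low and matched. Cell loss is therefore an unlikely explanation, and a look at the monolayer at the end is enough to confirm coverage.

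Now we do the arithmetic. Background has already been subtracted, and both groups began at 20, so we need no further correction. Relative to vehicle we have (17/20) divided by (20/20), which is 0.85.

We should report a 15% reduction in normalized cell index relative to vehicle at 48 hours, with the uncertainty across the three runs. That indicates a modest weakening of the barrier as measured by impedance, and we keep the figure in those units because solute permeability need not change by the same percentage.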